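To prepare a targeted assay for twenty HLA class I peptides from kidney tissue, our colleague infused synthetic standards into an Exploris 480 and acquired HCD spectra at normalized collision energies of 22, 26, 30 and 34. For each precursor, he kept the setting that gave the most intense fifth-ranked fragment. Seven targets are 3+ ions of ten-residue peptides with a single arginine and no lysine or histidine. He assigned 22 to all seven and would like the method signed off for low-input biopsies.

Those seven need another infusion, because 22 was simply the lowest energy offered. When charge exceeds the combined count of arginine, lysine and histidine, a proton is left without a basic side chain, which probably lets the backbone break with little energy. Short 3+ ions of this kind can peak in the mid-teens, about half the default of 30. Scoring the fifth fragment does not keep the peak in the twenties. Several specific fragments can be plentiful at low energy, and extra energy can destroy the long ones.

He should cover 4 to 42 in steps of 2, with five scans per setting in random order. After discarding precursor-derived ions and fragments under three residues, he should average the scans and maximize the absolute intensity of the fifth-ranked fragment. The signal must fall on both sides of his choice, and leftover precursor is acceptable. Any 2+ forms need their own sweeps, since adjacent charge states can sit ten units apart, though the evidence is too thin to use that as a fixed offset.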